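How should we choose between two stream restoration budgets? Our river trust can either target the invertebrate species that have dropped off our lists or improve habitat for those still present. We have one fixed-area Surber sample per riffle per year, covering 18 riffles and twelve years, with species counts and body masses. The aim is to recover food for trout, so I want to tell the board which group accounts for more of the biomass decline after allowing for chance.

The usual allowance for chance is to pool two years, reshuffle the animals while preserving each year's count, and subtract the result. Unfortunately, those counts contain your decline. An even drop across species would vanish in the correction, and your board could back the wrong project.

Get the allowance from each Surber sample alone. Randomly divide its individuals into halves A and B. In both directions, calculate loss (minus the biomass of species unique to the first half), gain (biomass unique to the second) and the remainder, which belongs to persisting species. Label these lag zero. Repeat the calculation across years with the very same halves, matching A to A and B to B, and report it per half-sample.

Model each component against lag, including zero, with random effects for riffle, starting year and comparison year. Show the board how far each moves from its lag-zero value. A large loss term that stays flat is what missed detections alone would produce.

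Before committing money, take some side-by-side samples, because support for halves as substitutes is slim and patchy streambeds may be noisier. Remember too that a "lost" species may still be there in low numbers.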